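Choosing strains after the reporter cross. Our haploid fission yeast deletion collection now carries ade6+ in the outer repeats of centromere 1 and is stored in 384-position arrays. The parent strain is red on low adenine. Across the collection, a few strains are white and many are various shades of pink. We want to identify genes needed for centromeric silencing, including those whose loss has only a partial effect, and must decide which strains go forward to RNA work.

A list made by taking the palest colonies would catch the strong mutants, then fill up with poor candidates. Intermediate growth without adenine can be roughly four times richer in known silencing genes than intermediate colour, so choose by growth.

1. Pin in quadruplicate on PMG lacking only adenine, where growth depends on reporter expression. Add a supplemented plate to reveal sick strains.
2. Include wild type, clr4Δ and sir2Δ to anchor the scale. Incubate at 32°C for about five days, until the mild sir2Δ control separates from wild type.
3. Score growth as 1 (strong), 2 (intermediate), 3 (slightly above wild type) or 4 (wild type).
4. Take every 1 and 2. Requiring a colour change can discard real hits, and reserving places for pink strains dilutes the list.
5. Divide known silencing genes by total strains in each class, because evidence for this cutoff is limited. Extend it if known genes still appear in class 3.
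6. Confirm deletions by PCR and measure native centromeric transcripts, since some hits affect only the reporter.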